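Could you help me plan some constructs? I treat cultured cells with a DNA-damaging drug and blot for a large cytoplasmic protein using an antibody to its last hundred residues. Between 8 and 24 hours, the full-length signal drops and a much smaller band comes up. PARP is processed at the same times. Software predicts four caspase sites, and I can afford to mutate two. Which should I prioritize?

Spend the money first on cells that cannot make the full-length protein. Check the locus for internal promoters, choose an upstream disruption that spares them, verify that the parent is absent, and repeat your treatment. If the small band still appears, it cannot be a piece of that parent.

Your blot could reflect two unrelated events. Genotoxic stress can, for example, induce the 40 kDa protein FRNK from within the FAK gene while FAK itself is degraded. A C-terminal antibody sees both, and PARP processing shows only that caspases are active. No site mutant would remove such a band.

Alongside that experiment, try QVD-OPh, using PARP to confirm the block. Add actinomycin D or cycloheximide with the drug too, remembering that either can also change apoptosis. If there is a candidate short transcript, measure its unique exon, a parent-only region and a shared region by RT-PCR. Then delete its unique noncoding region to confirm the source.

If the band proves independent, study the parent's loss separately. If it needs both parent and caspases, order your mutants.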